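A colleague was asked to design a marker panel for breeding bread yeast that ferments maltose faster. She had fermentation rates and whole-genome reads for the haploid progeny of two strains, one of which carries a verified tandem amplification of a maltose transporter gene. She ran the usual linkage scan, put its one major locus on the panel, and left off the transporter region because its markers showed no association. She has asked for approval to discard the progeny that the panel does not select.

Keep the progeny for now. Even a verified array can change length in one cross while neighboring markers stay the same, so her scan may have missed a useful dosage effect. She should estimate copies in every phenotyped strain as deduplicated repeat depth divided by single-copy flanking depth. She should then regress fermentation rate on copies separately for each major-locus allele, with confidence intervals, because the benefit may appear in only one background. If dosage matters and the markers predict it poorly, selection needs a direct copy assay.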